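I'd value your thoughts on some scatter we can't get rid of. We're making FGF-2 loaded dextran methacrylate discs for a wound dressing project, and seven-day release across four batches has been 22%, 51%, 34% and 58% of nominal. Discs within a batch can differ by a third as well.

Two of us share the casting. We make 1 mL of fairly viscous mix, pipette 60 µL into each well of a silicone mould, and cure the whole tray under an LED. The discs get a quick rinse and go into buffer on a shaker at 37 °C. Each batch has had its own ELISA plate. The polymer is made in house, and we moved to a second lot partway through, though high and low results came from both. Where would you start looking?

I'd start with casting, since ELISA plates and polymer lots can't explain scatter within a batch. Uneven curing is my first suspect, because LED intensity often falls sharply across a tray and changes with height. That alters the mesh and possibly how much FGF-2 survives, since curing radicals can damage or tether much of a dilute protein. Close behind is uneven mixing and dispensing of the viscous solution.

Have each person cast a tray, recording every disc's position, fresh weight and swollen weight. Swelling that follows position indicates the light, so fix the lamp height and timing and cure only within the even area. Variable fresh weights indicate pipetting, which a positive displacement pipette should fix. Assay the first, middle and last uncured aliquots too. If they differ, mix longer by gentle rotation and spin out bubbles.

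Between batches, the ELISA may well contribute. Rerun retained samples from all four on one plate, which is your quickest check, and include a frozen pooled control from then on. Also standardise and assay the rinse, since it can remove much of the burst, and report release against measured loading.

If the discs prove uniform but scatter persists, suspect FGF-2 loss, as it is sticky and unstable at 37 °C. Collect daily into low-binding tubes, using buffer with 0.1% BSA and about 10 µg/mL heparin, with standards in the same buffer. A tray loaded with fluorescent dextran will cheaply separate casting variation from protein trouble. To check for curing loss, expose FGF-2 at your loading concentration to the LED with and without initiator, then assay it. If it drops with initiator, try soaking it into cured, washed blank discs.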